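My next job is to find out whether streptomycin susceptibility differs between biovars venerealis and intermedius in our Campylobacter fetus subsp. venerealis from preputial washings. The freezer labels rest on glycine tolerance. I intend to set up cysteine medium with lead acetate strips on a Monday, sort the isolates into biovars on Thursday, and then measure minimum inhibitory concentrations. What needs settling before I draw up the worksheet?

Sorting on Thursday risks putting intermedius isolates in my venerealis column, which could blur a real difference in susceptibility. Some intermedius isolates are still negative for hydrogen sulfide at 72 hours, and most of them turn positive by five days. The change that matters most is therefore coming in on Saturday to reread every white strip. I could otherwise miss something like a fifth of them, though our own fraction may be quite different.

The freezer labels need checking first, since glycine tolerance is unreliable and subsp. fetus usually blackens strips too. I'll require both nahE and ISCfe1 by PCR, using ISC2 primers for the latter.

An uninoculated vial, a biovar venerealis strain and a known sulfide-producing intermedius strain will stay in for all five days. Only the last should blacken, or I'll have to check purity and reagents.

Positive isolates count as intermedius. Anything still negative gets L-cysteine transporter PCR, where 310 bp means venerealis and 714 bp favours intermedius, with the negative strip noted alongside. I'll fix the comparison groups after that gel.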